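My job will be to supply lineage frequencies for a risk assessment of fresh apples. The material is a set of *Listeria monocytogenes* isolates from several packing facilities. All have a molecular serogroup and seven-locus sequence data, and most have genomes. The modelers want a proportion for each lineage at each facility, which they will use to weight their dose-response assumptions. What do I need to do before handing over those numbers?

Every wrong label here changes two model inputs, since it adds to one lineage and subtracts from another. The labels to watch are those on IIb isolates. Most IIb clones in apple facilities are lineage I, but the marker responsible, ORF2819, crosses lineage boundaries. Sequence type (ST) 1512 has it and belongs to lineage III. Counting such a strain by serogroup inflates lineage I, and a second typing run would just agree with the first.

I can't dismiss lineage III as rare or apply one correction everywhere. Its share runs from below a tenth to roughly two fifths between facilities, and only a minority of it types as IIb.

So the genomes come first. I'll obtain core-genome MLST profiles with the 1,827-gene scheme, include references for each of the four lineages, tabulate pairwise allele differences and construct a neighbor-joining tree. Branch membership will decide lineage, overriding the serogroup where necessary. Marker patterns get their own column, with no antigenic serotype inferred.

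That leaves the isolates without genomes. If a tree of the seven concatenated loci, with those same references, puts the deposited ST1512 in lineage III, it is worth trying on my remaining IIb isolates. If the control goes astray or support is poor, I'll request genomes, starting with one isolate per IIb ST.

I may have to ration that work. If unfamiliar STs are where the mismatches tend to lie, it would pay to begin with novel ones and singletons, meaning those at least two loci away from every known ST. An ST matching a clonal complex member at six or more loci joins that complex. These categories would only set the queue.

I'll send the modelers each facility's proportions from tree placements, with unplaced isolates shown separately as unconfirmed.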